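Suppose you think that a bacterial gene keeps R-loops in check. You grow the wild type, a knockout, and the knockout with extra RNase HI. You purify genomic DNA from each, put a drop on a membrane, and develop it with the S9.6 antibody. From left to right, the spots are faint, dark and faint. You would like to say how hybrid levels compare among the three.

Those spots form wherever antibody sticks, and it sticks to both hybrids and double-stranded RNA, which your kit's RNase A may miss. Cells troubled by R-loops can pile up such RNA, and supplying RNase HI can bring it down. So either molecule could give you faint, dark, faint.

To tell them apart, work in the tube. Put every sample through RNase III, once alone and once together with RNase H, and spot equal amounts. The second spot should all but vanish. Subtract it from the first, strain by strain, and call only that difference hybrid.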